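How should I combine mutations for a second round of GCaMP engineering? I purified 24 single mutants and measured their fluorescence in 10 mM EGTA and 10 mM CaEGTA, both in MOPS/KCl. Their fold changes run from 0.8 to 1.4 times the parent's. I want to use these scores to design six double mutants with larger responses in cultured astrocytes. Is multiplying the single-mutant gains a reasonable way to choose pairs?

Multiplication is a usable first guess, but your scores may miss the mutations you most want. Astrocyte cytosol contains free magnesium, which your buffers lack. At millimolar levels it can bind calmodulin and brighten the calcium-free sensor severalfold, leaving the saturated signal as it was. A substitution that suppresses this could look ordinary in your screen and excel in cells. Keep all 24 until you have rescored them.

First, measure the parent and mutants at matched concentration under four conditions: zero and saturating calcium, each with no magnesium and with 1 mM free Mg²⁺. Use a chelation calculator and cytosolic pH.

Second, score each by R = Fsaturated/Fcalcium-free in magnesium. Also divide its calcium-free reading with magnesium by the reading without to get M. Provided the maximum is unchanged, magnesium divides R by M, so mutations that bring M toward 1 deserve attention. See whether the leaders stay ahead from 0.5 to 2 mM.

Third, obtain their Kd, Hill coefficient n and relevant kinetics in magnesium, which can weaken apparent calcium binding.

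Fourth, estimate activation at resting calcium c with θ = cⁿ/(Kdⁿ + cⁿ), then maximum ΔF/F₀ as R/[1 + (R − 1)θ] − 1. Choose pairs by their gains over the parent, since absolute predictions can run high. Measure the doubles the same way, because gains need not multiply.

Fifth, inspect saturated brightness so that you do not select a sensor too dim to image.

Finally, run the best doubles beside the parent in astrocytes with ionomycin and ATP, watching for plateaus or non-exponential decays that suggest saturation. The magnesium evidence comes from a handful of related sensors, and advantages vary with cell type, so let this comparison settle it.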